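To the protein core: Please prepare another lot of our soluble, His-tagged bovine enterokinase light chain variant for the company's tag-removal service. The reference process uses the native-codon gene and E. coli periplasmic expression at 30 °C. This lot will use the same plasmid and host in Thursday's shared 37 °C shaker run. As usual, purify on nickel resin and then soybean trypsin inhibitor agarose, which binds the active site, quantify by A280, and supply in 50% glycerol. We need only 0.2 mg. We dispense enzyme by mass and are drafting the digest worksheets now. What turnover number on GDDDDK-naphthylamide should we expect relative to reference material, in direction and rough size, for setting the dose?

I will have an A280 reading, which counts protein, while the worksheet needs cleavage per unit mass. The sequence is unchanged, so identically folded molecules should have identical turnover. What I have to judge is whether the warmer culture delivers the same population of molecules into the final tube.

This is a disulfide-rich mammalian protease that must be exported, correctly processed and oxidatively folded in a bacterium. At 37 °C, faster synthesis and less stable folding intermediates should favour mistakes. Much of that will appear as aggregation or degradation, which costs yield, and I can tolerate poor yield when only 0.2 mg is needed. Soluble but imperfect molecules matter more, because nickel resin retains them and A280 counts them fully.

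Does the trypsin inhibitor column remove that concern? It should discard grossly misfolded protein and most contaminants, so I doubt activity will collapse. But it selects for binding, and turnover also demands precise catalytic geometry and a properly seated amino terminus. A tightly binding inhibitor can stabilise a marginal active site and retain molecules that cleave slowly. Such molecules may also tolerate the usual acidic elution less well. I cannot assume that the column makes the two lots equivalent.

The glycerol, tag and substrate are common to both lots, so they give me no reason for a shift. Nor do I see why warmer expression would improve catalysis. The risk points downwards, although its size is a judgement I cannot calculate from these facts.

I would forecast an apparent turnover about half that of the reference and draft the worksheets at twice the usual enzyme mass. I am moderately confident of the direction and less sure of the factor. Before release, measure this lot beside the reference on GDDDDK-naphthylamide and correct the dose by that ratio.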